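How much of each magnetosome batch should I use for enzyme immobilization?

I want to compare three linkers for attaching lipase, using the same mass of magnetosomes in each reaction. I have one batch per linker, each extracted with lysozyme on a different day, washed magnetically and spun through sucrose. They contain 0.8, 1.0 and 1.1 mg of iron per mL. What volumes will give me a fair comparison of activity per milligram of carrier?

Before calculating volumes, search many low-magnification electron microscopy fields for whole bacteria. They can survive both purification steps, and only about 25–45% of their iron may be magnetite. At 90% lysis, iron can overstate free magnetosomes by roughly 25–45%, so your worst-lysed batch would supply less carrier and make its linker look bad.

If you find cells, sonicate cold, repurify, confirm they are gone and remeasure. Then pipette equal iron. That bias is only a calculated estimate, so check whether disrupting and rewashing an aliquot removes more iron than rewashing alone.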